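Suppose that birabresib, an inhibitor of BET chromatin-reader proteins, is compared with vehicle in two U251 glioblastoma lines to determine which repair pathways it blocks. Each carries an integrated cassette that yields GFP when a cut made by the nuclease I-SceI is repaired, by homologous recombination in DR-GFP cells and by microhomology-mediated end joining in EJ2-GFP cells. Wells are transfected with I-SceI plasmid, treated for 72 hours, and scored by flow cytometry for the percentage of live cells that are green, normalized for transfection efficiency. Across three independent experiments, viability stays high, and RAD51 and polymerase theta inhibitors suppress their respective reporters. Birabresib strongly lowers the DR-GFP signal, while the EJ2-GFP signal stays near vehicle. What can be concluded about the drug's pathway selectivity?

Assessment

The tempting reading is that birabresib blocks recombination and spares end joining. Could the DR-GFP drop just reflect sick cells or less I-SceI? Viability is high, and a general loss of cutting should pull both reporters down, so neither is my first explanation. What about the cell cycle? BET inhibition can hold living cells in G1, where recombination is unavailable. That limits claims about mechanism, but recombination would still be reduced.

Does a flat EJ2 signal mean unchanged repair, then? Only if unrepaired cells stay equally dark under drug and vehicle. In DR-GFP, the GFP coding sequence is itself disrupted, so extra transcription cannot make fluorescent protein. In EJ2-GFP, the coding sequence is intact and held back by upstream stop codons, so a little could be made through reinitiation or alternative transcripts. A drug acting on chromatin readers can raise as well as lower expression from an integrated cassette, and three days of treatment can also shift autofluorescence.

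Would such a small leak matter? True EJ2 repair typically turns only around one percent of cells green, leaving nearly the whole population available to contribute background. If repair fell from 1 percent to 0.3 percent while just 0.7 percent of cells drifted across the gate, strong inhibition would look like no effect. Normalizing for transfection would not remove those cells. Nor does the polymerase theta inhibitor settle it, since it shows that the reporter can fall without showing what birabresib does to the baseline.

I would conclude with reasonable confidence that birabresib reduces homologous recombination, directly or indirectly, but that sparing of microhomology-mediated joining is not yet established. Drug-induced background is a plausible risk, although I cannot say that it has occurred. Before claiming selectivity, run both lines with drug and vehicle but no I-SceI and subtract the matched backgrounds, and quantify the EJ2 repair junction in genomic DNA. If both show that end joining is preserved, the selectivity claim stands.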